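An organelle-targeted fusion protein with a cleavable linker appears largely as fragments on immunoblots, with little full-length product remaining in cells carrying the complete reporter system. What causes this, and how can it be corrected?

The likeliest cause is that the reporter's protease cuts the linker before import. A protease-free strain and an uncleavable linker control help separate the possibilities.

1. If both controls stay intact, cleavage is probably outrunning import. Weaken the protease promoter until a well-targeted control is mostly protected, and lower reporter expression to avoid saturating import.

2. Cleavage after lysis gives the same pattern. Test by mixing reporter-only and protease-only cells before extraction, and prevent it by harvesting directly into TCA.

3. If fragments persist without the protease, endogenous enzymes are responsible. Shorten or replace the flexible linker and use actively growing cells to limit organelle autophagy.

If even weak protease expression leaves little intact protein, check by microscopy that the fusion reaches the organelle and the protease stays outside. Peroxisomes import folded complexes, so the protease may ride in on its substrate and cut inside. There, judge import by imaging the fragment severed from the targeting signal, which is cytosolic if cut before import and peroxisomal if cut afterwards.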